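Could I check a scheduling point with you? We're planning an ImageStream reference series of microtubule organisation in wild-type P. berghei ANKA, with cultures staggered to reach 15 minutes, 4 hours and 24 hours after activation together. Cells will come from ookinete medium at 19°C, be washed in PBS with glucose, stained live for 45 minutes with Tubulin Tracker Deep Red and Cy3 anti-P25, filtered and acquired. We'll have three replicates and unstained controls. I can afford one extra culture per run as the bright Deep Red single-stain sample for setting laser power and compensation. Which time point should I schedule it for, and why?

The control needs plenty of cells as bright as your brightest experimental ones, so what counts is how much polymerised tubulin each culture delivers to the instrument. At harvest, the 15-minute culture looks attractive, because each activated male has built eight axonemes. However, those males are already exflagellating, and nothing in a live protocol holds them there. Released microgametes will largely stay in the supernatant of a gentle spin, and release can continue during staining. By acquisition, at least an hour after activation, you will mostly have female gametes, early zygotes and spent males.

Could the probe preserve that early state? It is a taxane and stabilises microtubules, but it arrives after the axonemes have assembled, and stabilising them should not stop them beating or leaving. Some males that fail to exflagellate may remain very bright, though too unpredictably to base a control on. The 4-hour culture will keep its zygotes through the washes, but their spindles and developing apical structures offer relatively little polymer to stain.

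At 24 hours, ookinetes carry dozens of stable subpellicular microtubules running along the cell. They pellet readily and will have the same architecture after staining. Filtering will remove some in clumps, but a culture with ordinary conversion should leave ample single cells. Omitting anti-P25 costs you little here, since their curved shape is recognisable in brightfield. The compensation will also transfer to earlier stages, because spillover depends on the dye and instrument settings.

All of that helps only if the dye can reach the array in a living ookinete. Nothing in your protocol opens the cells, and permeability need not stay constant while a zygote remodels itself. The outcome could not be predicted from structure, but limited experimental evidence indicates that intact ookinetes may barely label with this probe, while 4-hour females and zygotes show a discrete focus. The nature of the barrier is unknown, and the finding has not held in every lab.

I would therefore schedule the extra culture for 4 hours, when the cells are likely both to survive handling and to take up dye. Look at raw maximum pixel values in the 15-minute sample before fixing laser power, since leftover males could saturate.

To learn whether your last time point is affected, pilot directly stained ookinetes beside some given 250 µg/mL lysophosphatidylcholine for 2 minutes and washed before staining. If only the treated sample shows peripheral signal, adopt that step at 24 hours and report the fraction labelled, because some cells will probably still exclude the dye despite having normal microtubules.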